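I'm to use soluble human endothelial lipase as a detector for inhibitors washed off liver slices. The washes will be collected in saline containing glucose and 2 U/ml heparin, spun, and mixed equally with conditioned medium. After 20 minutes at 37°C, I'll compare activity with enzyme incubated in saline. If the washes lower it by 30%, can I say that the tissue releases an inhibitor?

My detector is itself perishable, and it waits in two different mixtures. Chemistry carries on until the moment of reading, and leftovers from earlier steps can take part. In plasma thiol analysis, one peak keeps climbing for hours after acid is added, probably because spare labelling reagent reaches a newly exposed sulfur.

My leftover is heparin, at a final 1 U/ml. Nobody knows why, but it takes this lipase's half-life from about 25 minutes to about 15. After 20 minutes I'd have 40% left instead of 57%, which is a 30% deficit with no help from the liver. I could end up trying to purify an inhibitor that doesn't exist.

The proper baseline is collection buffer that has never touched tissue, at matching heparin concentration. I'll run it beside the washes and saline at 0, 5, 10, 20 and 30 minutes, subtract wash-only blanks because heparin also releases the liver's own lipases, and count only losses beyond that buffer's at the same time. Since this dose also blocks the real inhibitor ANGPTL3, I'll collect heparin-free washes too, with their own buffer control.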